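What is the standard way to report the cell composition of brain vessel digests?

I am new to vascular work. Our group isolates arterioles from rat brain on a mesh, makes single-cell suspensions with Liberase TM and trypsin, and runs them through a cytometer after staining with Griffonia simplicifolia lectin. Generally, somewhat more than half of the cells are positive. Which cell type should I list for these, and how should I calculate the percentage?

In rat arteriole digests made with those enzymes, this lectin labels vascular smooth muscle, and CD31-positive endothelium goes unstained. Borrowing its endothelial meaning from mouse brain would therefore probably misname your largest population. List it as presumptive smooth muscle. Add CD31 and CD11b antibodies in different colors, calculate 100 × lectin-positive cells negative for both ÷ live singlets, and count endothelium by CD31. The finding is lightly documented and inconsistent across labs, so inspect your own lectin-versus-CD31 plot. If many cells are double-positive, do not rely on the lectin by itself.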